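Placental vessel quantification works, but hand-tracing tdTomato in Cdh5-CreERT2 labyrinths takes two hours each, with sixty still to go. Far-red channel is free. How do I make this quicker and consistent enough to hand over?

Stain CD31 with Alexa Fluor 647 and train a pixel classifier on that channel. Cdh5-CreERT2 can also label sinusoidal giant cells and syncytiotrophoblast layer I, so tracing tdTomato can count maternal blood spaces as fetal vessels. This depends on pulse timing, so before restaining and reimaging all sixty, check a few traced placentas for red outlines lacking CD31.

For sections, QuPath is free and should cut the analysis to roughly ten minutes each after a day or two of setup.

- Outline only the labyrinth by hand, following a written boundary rule.
- Train on small patches from six to eight placentas spanning groups and brightness, marking vessel, other tissue and autofluorescent red cells.
- Fill small enclosed holes if you include lumens, checking that maternal blood spaces stay excluded.
- Test against hand-traced CD31 fields from five or so placentas left out of training, aiming for agreement within about 10% and no bias between groups.
- Freeze the settings and batch process everything on CD31, including those already traced, so that methods aren't mixed.

If it struggles, look at the overlays. Errors on visibly labeled vessels call for more training examples, whereas gaps in the label suggest uneven staining.

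For the handover, provide the script, blinded filenames and a one-page guide with acquisition settings and examples of good and bad overlays. Have your colleague repeat five of yours first, because the labyrinth outline is where you are most likely to differ.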